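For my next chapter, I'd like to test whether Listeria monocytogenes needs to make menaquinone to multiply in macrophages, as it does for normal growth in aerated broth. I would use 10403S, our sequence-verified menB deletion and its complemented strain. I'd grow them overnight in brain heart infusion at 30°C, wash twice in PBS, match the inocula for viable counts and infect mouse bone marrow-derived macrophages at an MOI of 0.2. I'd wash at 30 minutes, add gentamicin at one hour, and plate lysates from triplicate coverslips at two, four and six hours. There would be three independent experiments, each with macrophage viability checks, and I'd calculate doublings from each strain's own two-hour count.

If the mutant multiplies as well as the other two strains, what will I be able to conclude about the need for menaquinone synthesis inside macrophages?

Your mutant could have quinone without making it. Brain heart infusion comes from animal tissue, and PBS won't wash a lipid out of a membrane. How long could such a reserve last? Menaquinone is recycled as it carries electrons, so it runs down mainly by halving at each division. Your four hours allow only about four or five doublings, and an eightfold excess would already cover three of them. The defect in aerated broth tells you that the supply falls short there, but the bacteria may need far less in the cytosol. A strain that depends on synthesis could therefore look normal throughout, and neither complementation nor matched counts would reveal it.

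I would add inocula of each strain grown in defined medium, with menaquinone titrated down until it limits the mutant's yield without reducing viability. Include the same medium with ample menaquinone as a control, and add menaquinone back during a parallel infection to distinguish depletion from starvation damage. A defect that appears with depletion and disappears with the supplement would point to carryover.

Without that comparison, report only that you saw no defect with this preculture over this interval. You could not yet claim that synthesis is dispensable or that the host supplies quinone.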